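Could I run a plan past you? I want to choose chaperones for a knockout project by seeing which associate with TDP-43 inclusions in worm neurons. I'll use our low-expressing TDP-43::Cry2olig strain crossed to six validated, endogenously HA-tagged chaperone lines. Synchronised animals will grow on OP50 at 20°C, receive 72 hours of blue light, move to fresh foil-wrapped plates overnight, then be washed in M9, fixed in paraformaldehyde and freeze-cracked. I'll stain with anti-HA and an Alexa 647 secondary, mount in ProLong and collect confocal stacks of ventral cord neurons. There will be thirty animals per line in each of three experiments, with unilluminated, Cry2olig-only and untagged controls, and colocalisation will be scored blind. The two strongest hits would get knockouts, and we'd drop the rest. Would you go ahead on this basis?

Let's start with what the microscope will see. Alexa 647 reports where a tagged chaperone sits, whether or not an inclusion is there. We also need a separate TDP-43 signal, so I am assuming your fusion carries a fluorescent tag that survives fixation. Untagged animals cover antibody background and autofluorescence, while Cry2olig-only animals cover binding to the light-sensitive module and much of the stress caused by illumination. Poor antibody penetration could hide a chaperone buried in a dense core, although recruitment at the surface should remain visible.

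The larger question is whether inclusions will still exist when we fix. Cry2olig clusters disperse in darkness, over roughly tens of minutes to a few hours, and these worms spend a whole night under foil. Three days of light might convert TDP-43 into aggregates that no longer depend on Cry2olig, in which case the dark period would usefully select for them. However, low expression works against that conversion, and nothing stated shows that it happens in this strain.

Suppose the inclusions have dissolved. We would still see TDP-43, probably mostly nuclear, overlapping with chaperones inside very small cell bodies. Colocalisation scoring could still rank the six lines, but the winners might simply be the most nuclear or abundant chaperones. The unilluminated controls could expose this, though only after the whole screen, and they could not tell us whether inclusions had vanished or never formed. We would risk discarding four candidates without ever testing them.

I would therefore add one pilot before committing. We fix some animals straight from the light and others after the overnight dark period, then count TDP-43 inclusions against unilluminated animals. If inclusions persist, we run your plan unchanged; if they form but fade, we fix the screen animals straight from the light. I am confident that dispersal is a real risk, though unsure how complete it would be, and I would not choose knockouts until we know.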